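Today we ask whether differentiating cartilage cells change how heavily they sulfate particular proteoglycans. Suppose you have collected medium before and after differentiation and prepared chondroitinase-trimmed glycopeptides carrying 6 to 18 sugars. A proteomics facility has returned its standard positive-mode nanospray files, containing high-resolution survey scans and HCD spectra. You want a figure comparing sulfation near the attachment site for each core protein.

Your figure needs sulfate counts, and these files can provide them. You might expect to need negative-mode reruns, but extensive loss happens during HCD and appears limited in gentle nanospray.

Take the peptide from HCD. From the neutral precursor mass, subtract the peptide, any phosphate or other modifications, 993.2809 for the hexasaccharide and 379.1115 per extra disaccharide. Divide by 79.9568, then compare counts at matching sites and chain lengths.

Evidence across instruments is thin, so look for lighter precursors exactly tracking heavier ones. If these are substantial, report minimum counts.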